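A hasty reader of weak interferon staining might decide that sooty mangabey blood cells barely respond to a stimulus. In fact, they respond quickly and then shut down. Staining reveals only interferon retained after a secretion blocker is added, so late blocking misses the burst. In general, a short-lived event and an absent one can give the same late reading.

**Exercise**

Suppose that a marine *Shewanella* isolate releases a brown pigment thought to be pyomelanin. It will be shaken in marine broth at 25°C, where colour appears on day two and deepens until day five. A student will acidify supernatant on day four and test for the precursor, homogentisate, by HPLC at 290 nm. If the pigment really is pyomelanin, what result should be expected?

**Solution**

The student looks once, well after the process starts, for a substance that need not persist. Homogentisate is the counterpart of the interferon, and acidifying the sample, like blocking secretion, can preserve only what is still present. The peak may therefore be small or missing, leading the student to reject pyomelanin wrongly.

For this isolate, that is a suspicion. It comes from *Aeromonas media*, in which browning runs from 24 to 72 h but homogentisate peaks at 24 h and is very low 12 h before or after. Rapid oxidation, followed by continuing polymerization, probably explains the mismatch.

The student should sample at the first visible browning, following this organism's colour instead of borrowing another's hours. To settle the timing, collect every 12 h or less from before onset through day four, adding 100 µL of glacial acetic acid per mL of cell-free supernatant. If the suspicion is right, a peak confirmed by spiking should shrink while the broth is still darkening.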